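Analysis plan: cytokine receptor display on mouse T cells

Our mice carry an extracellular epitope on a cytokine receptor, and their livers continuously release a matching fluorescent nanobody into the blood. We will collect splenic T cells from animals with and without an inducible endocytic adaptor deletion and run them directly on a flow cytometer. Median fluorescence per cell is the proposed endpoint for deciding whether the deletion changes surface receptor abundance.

The cytometer adds surface nanobody to any swallowed earlier, which can remain fluorescent enough to dominate. Cells with impaired uptake could therefore read lower while displaying more receptor. Before interpreting medians, we will image control cells with membrane and endosome markers and sum the fluorescence in each compartment. If a fraction f lies at the surface, a complete block lowers the steady-state total unless surface signal rises at least 1/f-fold. Surface abundance itself will come from staining intact cells on ice with a noncompeting antibody in another color.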